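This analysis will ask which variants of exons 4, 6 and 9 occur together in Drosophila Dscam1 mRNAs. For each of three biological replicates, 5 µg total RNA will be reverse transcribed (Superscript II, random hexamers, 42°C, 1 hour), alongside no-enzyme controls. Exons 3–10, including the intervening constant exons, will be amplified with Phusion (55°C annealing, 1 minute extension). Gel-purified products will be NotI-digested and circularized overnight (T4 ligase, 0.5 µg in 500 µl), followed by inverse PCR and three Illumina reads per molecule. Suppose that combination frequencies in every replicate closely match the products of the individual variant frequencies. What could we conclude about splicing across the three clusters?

Independent splicing predicts these frequencies, but so does shuffling during library preparation.

Superscript II can transfer an unfinished strand to another transcript, and random hexamers generate partial cDNAs that can later act as primers. During PCR, strands ending within the constant exons can anneal to any isoform and be completed there. One minute should normally suffice for Phusion, but incomplete products still arise, and in late cycles abundant templates compete with primers for them. Chimeras could plausibly reach tens of percent, enough to hide modest coupling, although erasing strong coupling would require extensive exchange. They have the correct length and survive gel purification. Replicates reproduce them, and no-enzyme controls cannot reveal them.

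NotI ends also allow ligation between molecules. However, 1 ng/µl is roughly 1 nM, which strongly favours circularization, so this contribution should be small.

The result would therefore be compatible with independent splicing but would not establish it, because template switching pushes frequencies towards exactly that pattern. A mixture of known isoform RNAs should be carried through from reverse transcription, at realistic abundance, and combinations absent from the input counted. Only a low measured switching rate would support independence. Otherwise, fewer cycles, emulsion PCR or direct RNA sequencing would be needed.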